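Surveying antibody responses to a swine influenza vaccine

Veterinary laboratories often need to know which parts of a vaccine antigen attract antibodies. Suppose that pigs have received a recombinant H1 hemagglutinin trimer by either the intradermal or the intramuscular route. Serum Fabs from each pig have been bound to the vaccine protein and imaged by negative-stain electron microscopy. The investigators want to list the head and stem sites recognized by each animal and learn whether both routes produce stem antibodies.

Such a survey should use two probes for every pig: the vaccine antigen and a related hemagglutinin. Reconstructions favor abundant complexes, so a scarce antibody can bind the vaccine protein without appearing in its map. A related protein that loses strain-specific binders but keeps conserved sites may bring that antibody into view. The approach comes from limited experience with HIV-1 Env, and its mechanism is unconfirmed, so its value for hemagglutinin needs checking in the samples at hand.

Begin with a stable, properly folded H1 trimer that the pigs have never encountered. It should conserve the stem and react with their sera in ELISA, as little is gained without cross-reactivity. The Env starting point of about 85% amino acid similarity is only a loose guide.

Split each Fab preparation and form the two complexes separately. The usual Env recipe, which may need adjusting, is 15 µg trimer with 0.5–1 mg Fab overnight, followed by size exclusion. Apply the same probes and conditions to both routes, and collect similar particle totals.

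For each pig and probe, score the occupied sites and any trimer breakup. The central step is to take the union of the two lists as the animal's minimum repertoire. Neither list replaces the other, because strain-specific head antibodies may appear only on the vaccine protein.

Compare the routes three times, once per probe and once on the union. If stem antibodies seem confined to one route until the second probe is included, the routes may differ only in how prominent or detectable those antibodies are. Where a serum is known to neutralize another strain, map it on that strain's hemagglutinin too, treating the neutralizing site as provisional until it is tested functionally.

Finally, repeat the matched complex to see whether resampling alone yields the extra sites, and consider a further probe if the last one added any. Examine important negatives by competition with a known stem antibody, and report unseen sites as "not detected with these probes."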